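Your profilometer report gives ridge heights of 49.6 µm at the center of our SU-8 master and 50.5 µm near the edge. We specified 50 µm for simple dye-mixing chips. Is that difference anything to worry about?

No, that's a very good master. The 0.9 µm difference is under 2% of your target, and both readings are within 1% of 50 µm. Variation of around 5% across a wafer is common for spin-coated SU-8 at this thickness, and a slightly taller edge is typical because resist builds up toward the rim.

The main thing height affects is hydraulic resistance, which scales roughly with the inverse cube of height in a wide, shallow channel. At most, that means about a 5% difference between otherwise identical channels at the center and the edge. Within a single chip, the heights should be closer still. If you use syringe pumps, they set the inlet flow rates regardless, and with gravity or pressure feed you're unlikely to see a change in the mixing pattern. Trapped bubbles and unequal tubing will matter much more.

Go ahead and cast from the whole master, using 50 µm in your calculations and reporting the measured range in your methods. If you're using PDMS, the usual 10:1 mix, degassed and cured at about 65 °C for four hours, will do well. Heat and cool the master gradually, since thermal shock can lift SU-8 ridges off the wafer.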